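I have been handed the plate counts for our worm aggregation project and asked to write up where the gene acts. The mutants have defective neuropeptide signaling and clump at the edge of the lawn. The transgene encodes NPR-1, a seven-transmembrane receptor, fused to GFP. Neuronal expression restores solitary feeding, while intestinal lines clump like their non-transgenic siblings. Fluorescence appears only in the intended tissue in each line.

Could the protein be working somewhere other than where we made it? I would worry about that with a convertase, which can sometimes rescue from tissues lacking its substrates, perhaps by secretion. Labs get mixed results there, so I would have to check with several tissues and tissue-specific removal.

But NPR-1 stays in the membrane of the cell that makes it, and the GFP shows me which cells those are. I can read these counts normally. I will compare each line with its siblings and report that NPR-1 acts in neurons to suppress aggregation.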